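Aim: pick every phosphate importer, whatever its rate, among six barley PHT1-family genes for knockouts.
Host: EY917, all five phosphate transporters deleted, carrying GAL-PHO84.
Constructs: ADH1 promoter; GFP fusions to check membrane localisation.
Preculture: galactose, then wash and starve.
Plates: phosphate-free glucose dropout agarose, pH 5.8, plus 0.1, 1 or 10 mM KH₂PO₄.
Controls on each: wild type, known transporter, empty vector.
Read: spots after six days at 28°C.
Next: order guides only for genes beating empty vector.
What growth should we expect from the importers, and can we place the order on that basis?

On glucose, GAL-PHO84 is repressed, so the empty-vector strain should grow little once its stored phosphate and residual Pho84 run out. Washing and starvation reduce that carryover, while phosphate-free agarose limits contamination. Any residual growth, most likely at 10 mM, will be visible in the control. The mildly acidic pH suits proton-coupled transport, and the ADH1 promoter works on glucose.

What should an importer do? One that works well in yeast should beat empty vector, perhaps even at 0.1 mM if its affinity and capacity are high. A lower-affinity protein may rescue only at 1 or 10 mM. Neither need match wild type, and clear rescue would be good evidence of import.

The aim, however, includes every importer whatever its rate. A visible spot requires enough phosphate to support many doublings. A slow transporter could import genuinely yet fall below that requirement, or add too little to background uptake to be distinguished. Raising phosphate cannot help once the transporter is saturated, and six days of incubation only partly compensates. Plant PHT1 proteins can also function poorly in yeast because the membrane and regulatory partners differ.

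Would the controls expose such a miss? The known transporter shows that the plates can detect that particular protein's activity, but does not establish a detection limit for weaker ones. GFP at the membrane shows delivery without proving function, and the tag itself could interfere. A real importer could therefore localise correctly and look just like empty vector while every control behaves perfectly.

Radiophosphate uptake would be more sensitive, but a negative result would still leave open failure in a foreign host. With only six candidates, all from a phosphate transporter family, extra guides probably cost less than another assay that cannot safely exclude any of them.

Expect anything from strong rescue to no visible advantage among true importers, and do not restrict the order on that basis. Order guides for all six genes, using the plates only to decide which knockouts to make first.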